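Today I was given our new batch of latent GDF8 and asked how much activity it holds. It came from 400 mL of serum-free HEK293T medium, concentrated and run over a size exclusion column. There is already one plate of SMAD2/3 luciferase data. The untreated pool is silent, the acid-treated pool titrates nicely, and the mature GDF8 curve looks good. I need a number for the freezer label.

Latent host TGFβ could give that same pattern, so reading straight off the curve may overcount. I'll rerun non-saturating dilutions with and without 100 nM GASP1, checking that it silences comparable mature GDF8. I'll convert both readings to concentrations, subtract blocked from unblocked, and multiply by the dilution. The resistant signal should resemble empty-vector medium purified and acidified identically. For confirmation without acid, I'll put latent complex on reporter cells expressing its activating protease, TLL2. The label will give GASP1-sensitive activity in mature GDF8 equivalents.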